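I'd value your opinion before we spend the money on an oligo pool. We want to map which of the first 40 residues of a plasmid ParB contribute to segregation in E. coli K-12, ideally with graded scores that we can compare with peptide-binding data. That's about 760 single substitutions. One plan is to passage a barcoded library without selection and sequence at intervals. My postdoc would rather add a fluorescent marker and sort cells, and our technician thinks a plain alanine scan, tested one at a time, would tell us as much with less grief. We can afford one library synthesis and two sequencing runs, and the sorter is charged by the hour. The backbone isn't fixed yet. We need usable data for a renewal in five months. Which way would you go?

I'd passage the barcoded library. A time course gives graded loss rates without sorter fees, whereas fluorescence lingers after plasmid loss. An alanine scan would locate key residues but tell you little about which chemistry they tolerate.

Settle the backbone first, because expressing partition genes beside their centromere can make weakened alleles look wild type. I'd put the barcoded parAB library on a pSC101 vector, and parS on a mini-F lacking its own sop locus and any toxin-antitoxin system. This separation magnifies defects in F's system but may not in yours. Before ordering, have your technician compare wild type, a parB null and a few alanine mutants, both this way and with your intact locus on the mini-F. Tune expression until wild type is fully stable. You want the null lost at a few percent per generation. If the window stays narrow, individual assays are the better investment.

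Aim for 10 to 20 barcodes per variant, including synonymous and stop controls. Spend one run linking barcodes to variants and the other on three replicates sampled at 0, 20, 40 and 60 generations, transferring at least ten million cells each time and selecting only for pSC101. Barcodes persist after mini-F loss, so grow out each sample with and without the mini-F antibiotic and sequence both. Fit the log ratio against generations, relative to wild type. The unselected counts also flag growth costs.

Allow a month for the pilot, two for construction and mapping, and one for passaging and sequencing. Use the last to retest a dozen variants in the intact locus, as your scores won't estimate natural loss rates. Include Westerns, since changes in early codons can alter expression and masquerade as binding defects.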